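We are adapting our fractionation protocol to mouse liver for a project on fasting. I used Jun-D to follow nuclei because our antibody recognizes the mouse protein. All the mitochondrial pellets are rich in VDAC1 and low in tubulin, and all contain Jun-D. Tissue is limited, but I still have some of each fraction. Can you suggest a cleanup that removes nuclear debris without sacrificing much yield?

Find out whether there is any debris first. Jun-D and c-Jun occur within mitochondria in certain human cells, including the liver line HepG2. That may or may not hold in mouse liver, so your band leaves purity undecided.

Get a histone H3 antibody and blot 20 µg of each fraction. If nuclear H3 is intense and the mitochondrial lane stays nearly blank on a long exposure, use the pellets as they are. Only if H3 shows clearly should you repeat the low-speed spin or disrupt the tissue more gently.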